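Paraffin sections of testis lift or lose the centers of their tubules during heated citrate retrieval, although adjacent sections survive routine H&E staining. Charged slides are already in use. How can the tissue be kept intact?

The best bet is to dry and bake the sections more thoroughly, then retrieve below boiling. Tubule centers have almost no connective tissue holding them together, so heat and bubbling dislodge cells that survive H&E. Float sections on clean distilled water without gelatin or other adhesive, which interferes with the charged surface. Drain them upright, dry overnight at 37°C, and bake for one hour at 60°C before dewaxing. Cut at 4 to 5 µm and use a fresh box of slides.

Retrieve in 10 mM citrate, pH 6, in a water bath or steamer at about 90 to 95°C for 15 to 20 minutes, avoiding the microwave and pressure cooker. Let the slides cool in the buffer for 30 minutes, then wash by gentle immersion without squirting the tissue. If they still lift, try 70°C overnight. Switching to Tris-EDTA at pH 9 usually makes detachment worse.

The next suspect is underfixation or incomplete processing, especially if losses are worst in the middle of the testis while the rim survives. The tunica slows penetration, so for mouse testes, nick it at both poles, fix for a few hours, halve the testis, and continue to about 24 hours in 20 volumes of formalin or 4% paraformaldehyde. Modified Davidson's fixative preserves tubules well, but check it with your antibody. Soft blocks or sections that spread apart on the water bath suggest poor infiltration and may need reprocessing.

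To tell these apart, run your current and gentler protocols side by side on the problem block and a known good block, checking the slides after retrieval. If both improve, it was adhesion or heat. If only the problem block keeps failing, suspect fixation or processing. Carry them through staining to confirm that the signal survives.

For irreplaceable blocks, try stronger adhesive slides, such as Superfrost Plus Gold, or postfix the rehydrated sections in formalin for 10 to 20 minutes before retrieval.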